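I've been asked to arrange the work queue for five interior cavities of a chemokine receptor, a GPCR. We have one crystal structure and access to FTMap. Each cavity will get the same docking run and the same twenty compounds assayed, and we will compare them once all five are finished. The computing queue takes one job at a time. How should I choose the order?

My habit would be to start with hot spots of 16 or more probe clusters. I hesitate, because a bar set by typical successes can exclude real but unusual ones. With GPCR allosteric pockets it does: potent ligands bind at 7 to 13 clusters. If I were shortlisting, I'd use top-three rank, pooling neighbouring hot spots and adding FTSite.

But the damage requires that a low score stop a candidate from being examined. Here all five get identical experiments, and nobody judges them until the end. An underrated cavity merely waits its turn.

So I'll do the ordinary thing. I'll run FTMap, queue any cavities reaching 16 first, follow with the others in descending order of count, and send off the first job.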